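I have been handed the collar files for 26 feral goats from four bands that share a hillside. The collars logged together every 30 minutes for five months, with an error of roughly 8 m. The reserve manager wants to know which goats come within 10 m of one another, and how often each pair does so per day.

Two bands could meet and part within half an hour, so I need positions between fixes. I will fit each goat a continuous-time movement model and predict every minute on one clock.

Will that only add contacts? No, because a fitted track can miss its own fixes, and nothing in separate fits holds companions together. Goats logged 7 m apart could end up 12 m apart. Accepting any close minute in the half hour may not save them, since neighbouring predictions share much the same shift. Band-mates have so many contacts to lose that losses could exceed gains.

So I need two daily rates for every pair: raw fixes within 10 m, and half-hour windows containing any predicted minute within 10 m. I will tally pairs gained, lost, up and down, within and between bands, then inspect predicted distances at the raw contacts. I will repeat at 5 and 15 m.

The manager gets the rare links, plus both rates wherever band-mates lose contacts. I have no ground truth, so I should also thin simulated tracks of goats walking together and see what I miss.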